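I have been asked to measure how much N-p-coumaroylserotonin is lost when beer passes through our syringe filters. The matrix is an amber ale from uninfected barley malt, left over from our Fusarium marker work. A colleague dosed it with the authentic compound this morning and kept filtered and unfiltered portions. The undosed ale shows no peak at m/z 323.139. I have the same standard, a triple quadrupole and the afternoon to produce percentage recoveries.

Can I simply tune on the standard? That goes wrong when a native feature has been named from its formula and a similar spectrum. In beer from F. culmorum-infected malt, the 323.140 feature can rise with serotonin and still be a different compound, giving cinnamoyl at 131.050 instead of coumaroyl at 147.044 because the extra oxygen belongs to its amine half.

Here, though, the analyte came out of our own standard vial, and the undosed ale has nothing at that mass. I have no unknown to identify, so the standard is the right thing to tune on.

I will optimize 323.1 → 147.04 in positive mode, choose a qualifier from the standard's spectrum, and set the retention window from an injection of it. I will prepare calibrants in undosed ale to match the matrix, then run replicate filtered and unfiltered portions in mixed order with blanks.

Recovery is 100 times the filtered concentration divided by the unfiltered concentration. I will report that figure and its spread under the name N-p-coumaroylserotonin.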